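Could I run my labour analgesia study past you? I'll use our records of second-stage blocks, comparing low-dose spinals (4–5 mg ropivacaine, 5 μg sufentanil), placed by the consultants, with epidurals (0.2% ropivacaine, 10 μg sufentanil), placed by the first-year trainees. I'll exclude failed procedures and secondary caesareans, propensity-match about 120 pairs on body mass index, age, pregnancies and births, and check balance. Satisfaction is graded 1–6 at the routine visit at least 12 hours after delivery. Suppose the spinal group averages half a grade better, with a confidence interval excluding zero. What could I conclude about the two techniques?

Let's draw two columns and write down who is in each. Every spinal comes from a consultant, and every epidural from a first-year trainee. Matching can balance the mothers' characteristics perfectly while leaving technique and operator completely tied together. We cannot adjust for seniority, because there is no overlap.

Could the operator be worth half a grade? Roughly, a consultant might place a block in five minutes, while a beginner might take ten to twenty, with more attempts. With contractions every two or three minutes, that means several more endured while holding still. Reassurance and skill at correcting a patchy block also differ. Excluding failures removes the worst cases but leaves slow, painful and partly effective procedures. Half a grade needs only one woman in four to score two grades lower, which is quite plausible.

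Now we put the pharmacology beside that. A spinal works in roughly five minutes and an epidural in fifteen to twenty, within a remaining second stage of perhaps thirty to ninety minutes. Some women will deliver before getting much from the epidural. The spinal may wear off after one to two hours, but that should affect a minority. So the technique could also plausibly earn half a grade. Each explanation offers about ten minutes' faster relief, and a single rating the next day cannot separate them.

We can conclude that, among women with successful blocks and vaginal deliveries, consultant-placed spinals were associated with satisfaction half a grade higher than trainee-placed epidurals. We cannot say how much of that belongs to the technique, and the confidence interval does not help with this. To find out, we need both techniques performed by the same operators or grades, ideally randomised, with failures and caesareans retained. Recording request-to-placement and placement-to-relief times separately would help show where any advantage arises.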